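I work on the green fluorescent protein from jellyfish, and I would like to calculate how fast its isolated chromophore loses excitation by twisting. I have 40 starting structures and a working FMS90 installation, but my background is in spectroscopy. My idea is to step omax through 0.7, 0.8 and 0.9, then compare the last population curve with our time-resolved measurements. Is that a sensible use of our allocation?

These curves are produced as parent Gaussians spawn children on another electronic state and pass amplitude to them. FMS90 keeps a child only if its absolute overlap with the parent is greater than omax at birth, and its overlaps with existing functions are less than omax after back-propagation. Your series progressively tightens the first requirement, so it could manufacture a long-lived chromophore. Values around 0.1 can do likewise through the second.

Spend the allocation on 0.4, 0.5 and 0.6 instead, with matching structures and velocities, and compare the 0.5 curve with experiment. That window has not been widely validated, so if the three differ, count the surviving children and see which requirement eliminated the others.

Before those jobs, plot the couplings from a few runs with low csthresh, and set that threshold to catch the beginning of every peak. It can matter even more than omax. Use a poptospawn of at most 0.01, the usual optimized widths, and defaults elsewhere. Matching curves will show that your answer is stable, although they cannot prove it correct.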